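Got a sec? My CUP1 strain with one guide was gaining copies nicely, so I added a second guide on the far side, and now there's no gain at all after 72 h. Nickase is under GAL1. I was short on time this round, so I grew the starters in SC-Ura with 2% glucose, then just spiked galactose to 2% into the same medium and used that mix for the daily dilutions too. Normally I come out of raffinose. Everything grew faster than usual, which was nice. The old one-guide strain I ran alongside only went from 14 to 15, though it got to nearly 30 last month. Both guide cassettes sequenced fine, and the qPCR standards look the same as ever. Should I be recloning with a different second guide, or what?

Don't reclone. The glucose almost certainly kept your nickase off, because it represses GAL1 even with galactose present, and each daily dilution topped it up. That explains the faster growth and why your proven one-guide strain stalled too (14 to 15 is within qPCR noise). The second guide hasn't had a fair test yet.

I'd rerun it this way:

- Grow starters overnight in SC-Ura with 2% raffinose, then add galactose to 2% in early log phase.
- Make all daily dilutions in glucose-free galactose medium, and expect the slower growth to return.
- Run both strains, ideally three cultures each, with a raffinose-only control, and sample at 0, 24 and 72 h.

If you're short on time again, wash the glucose starters twice and resuspend in raffinose plus galactose, allowing several extra hours for induction. For an early check, measure Cas9 by RT-qPCR or western about six hours after a raffinose starter gets galactose.

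If the one-guide strain recovers and the two-guide strain still lags, test the second guide alone before replacing it. If it's also strong, try a weaker one on that flank, since two strong nicks can interfere. If neither strain recovers, make fresh filter-sterilized galactose and restart from frozen stocks, checking that they grow on glycerol, as petites often do poorly on galactose.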